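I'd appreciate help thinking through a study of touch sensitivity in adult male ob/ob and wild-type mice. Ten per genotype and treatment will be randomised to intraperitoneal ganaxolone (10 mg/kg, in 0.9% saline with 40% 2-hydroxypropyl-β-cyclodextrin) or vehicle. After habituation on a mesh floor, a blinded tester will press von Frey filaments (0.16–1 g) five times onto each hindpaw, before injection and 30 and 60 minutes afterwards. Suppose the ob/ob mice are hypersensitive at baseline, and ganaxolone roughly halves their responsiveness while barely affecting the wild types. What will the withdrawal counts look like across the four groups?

The most abundant thing you inject, after water, is cyclodextrin. At 40% it is roughly 0.3 M, making the saline hypertonic, and it can bind cholesterol and endogenous steroids as well as ganaxolone. Brief abdominal discomfort or reduced movement is therefore possible. However, it barely enters the brain, is cleared quickly by the kidneys, and is given to the controls of both genotypes. To mimic your effect, it would have to halve responding only when ganaxolone was present. With cyclodextrin in large excess in both solutions, that is implausible. Dilution and competition from proteins and membranes should also release the drug readily.

Ganaxolone itself can sedate, and dosing by weight gives the heavier ob/ob mice more drug relative to lean mass. Still, 10 mg/kg is generally below markedly incapacitating doses, and preserved wild-type responses argue against general motor suppression. A brief movement check in the ob/ob mice would help support a sensory interpretation.

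The mesh presses harder on a heavy mouse's paws, while restraint and repeated probing can shift responsiveness. Those influences are shared within each genotype, and habituation should keep the drift small beside a halving.

You should see both ob/ob groups start high, with only the ganaxolone group falling substantially. As a rough illustration for a middle filament, out of ten presses across both paws, vehicle-treated ob/ob mice might stay near six withdrawals, while treated ob/ob mice fall from six to about three at 30 minutes and remain at three or four at 60 minutes. Both wild-type groups would stay near two or three. Counts will rise with force, with less separation wherever they approach zero or ten. Comparing the change from baseline against vehicle, and then between genotypes, should show the selective reduction you expect.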